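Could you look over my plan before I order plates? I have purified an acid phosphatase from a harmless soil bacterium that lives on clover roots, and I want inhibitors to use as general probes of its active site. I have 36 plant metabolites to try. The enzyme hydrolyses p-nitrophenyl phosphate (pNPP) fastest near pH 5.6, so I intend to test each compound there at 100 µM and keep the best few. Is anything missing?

Add a complete second screen at pH 8 before rejecting anything. A ligand can look weak, or even stimulate, at an acid phosphatase's optimum and still inhibit it in mild alkali.

Use 50 mM sodium acetate at pH 5.6 and Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Begin with 15 nM enzyme and 1 mM pNPP, and find a linear time window in each buffer. If pH 8 is slow, incubate longer or add enzyme.

Run all 36 metabolites in both buffers, with replicates. Stop 60 µL samples in 100 µL of 3 M NaOH and read at 405 nm. Subtract enzyme-free blanks and divide each rate by the vehicle rate at its own pH. Keep anything that reproducibly inhibits beyond control scatter in either buffer, and never average the two results. Confirm hits by varying substrate and inhibitor at the pH where they worked.

Evidence for outright reversal is thin, so only your paired plates can show whether your enzyme behaves this way.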